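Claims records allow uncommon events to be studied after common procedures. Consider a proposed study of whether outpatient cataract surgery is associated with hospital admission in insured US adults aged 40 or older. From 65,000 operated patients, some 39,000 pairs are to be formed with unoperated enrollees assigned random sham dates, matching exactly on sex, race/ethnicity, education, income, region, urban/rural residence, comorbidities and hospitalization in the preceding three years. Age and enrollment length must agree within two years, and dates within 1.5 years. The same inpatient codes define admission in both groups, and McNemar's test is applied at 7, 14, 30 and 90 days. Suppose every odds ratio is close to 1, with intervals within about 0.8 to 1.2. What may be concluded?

Let's begin with the 26,000 patients, or 40%, who go unmatched. They probably include more people with unusual combinations of illnesses, so could our matching method have produced the null? Dropping them on baseline characteristics does not itself bias the comparison within the remaining pairs. It changes whom we are describing. To bring the overall odds ratio to 1.2, the excluded group would need a ratio of roughly 1.5 at similar baseline risk, or somewhat less if they are sicker, while everyone else shows nothing. That is possible, but we have little reason to expect it after such minor surgery.

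We should also consider that elective surgery is postponed when people are acutely unwell, whereas sham dates are not. This could mask a small early excess. However, we have matched comorbidities and prior admissions, and strong selection would tend to show up as an early dip that fades by 90 days. We see no such pattern.

We can conclude that, among insured adults like those matched, outpatient cataract surgery is not associated with an appreciable change in hospital admission through 90 days. The intervals argue against changes in odds beyond about 20%, while leaving room for smaller effects or rare specific complications.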